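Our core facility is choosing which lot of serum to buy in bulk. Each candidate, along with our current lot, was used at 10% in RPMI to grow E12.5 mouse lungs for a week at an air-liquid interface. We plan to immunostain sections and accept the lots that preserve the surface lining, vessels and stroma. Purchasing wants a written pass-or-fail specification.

A specification demanding a stained mesothelial lining could reject every good lot. Staining requires both cells and continued marker expression, and culture itself can disrupt WT1, ALDH1A2 and KDR patterns. A feature missing in good serum cannot identify bad serum.

It follows that criteria must come from week-old explants in your current lot. Try EMCN, ACTA2, TAGLN and POSTN, which usually stay faithful. Because the evidence is limited, confirm every marker across independent explants, staining uncultured E14.5 lung alongside. Without that confirmation, list mesothelium as not assessable on any surface, and never reject a lot over it.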